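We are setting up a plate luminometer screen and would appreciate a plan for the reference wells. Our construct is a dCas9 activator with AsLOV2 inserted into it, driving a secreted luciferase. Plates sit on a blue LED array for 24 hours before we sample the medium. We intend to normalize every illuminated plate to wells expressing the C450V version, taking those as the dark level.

Build those wells around Q513L instead. Luciferase collecting in medium can magnify weak switching just as a fluorescent reporter does. In strong switches, day-long lighting can move C450V, and likewise I532E/A536E, by an order of magnitude or more, distorting every normalized value. Q513L disrupts the glutamine that passes on the flavin's signal. It has not been proven for every fusion and reports conflict, so pilot it for 24 hours, with and without light, beside the parent and insert-free activator. Proceed if its blank-subtracted dark/light ratio approaches one and its luminescence matches the dark parent's.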